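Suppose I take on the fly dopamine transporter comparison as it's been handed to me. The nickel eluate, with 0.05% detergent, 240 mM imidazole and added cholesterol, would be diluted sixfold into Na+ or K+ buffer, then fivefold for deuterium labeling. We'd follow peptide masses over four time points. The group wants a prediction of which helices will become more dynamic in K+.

Before predicting, I should ask what the difference would contain. The protein changes state while a leftover chemical stays constant. But changing state may also change how the protein responds to that chemical, and two samples can't distinguish that from the effect I'm after.

The leftover here is imidazole, at 40 mM and then 8 mM. In human serotonin transporter it raises exchange in K+, though not noticeably in Na+, in regions including transmembrane helices 10 and 12. The cause hasn't been established, so kinship gives me grounds only for suspicion. I might see extra uptake in the corresponding helices and mistake it for a conserved potassium response. Their location alone wouldn't prove an artifact either.

My answer is that any increase will be ambiguous, because identical carryover needn't cancel. I'll dialyse into each buffer, preserving detergent and cholesterol, and make sure ligand still binds. Then I'll measure each ion with and without imidazole, at 40 mM for equilibration and 8 mM for labeling, with pH matched. An increase that disappears on removal and returns on add-back depends on imidazole. Only one that persists without it will go to the group as an ion effect.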